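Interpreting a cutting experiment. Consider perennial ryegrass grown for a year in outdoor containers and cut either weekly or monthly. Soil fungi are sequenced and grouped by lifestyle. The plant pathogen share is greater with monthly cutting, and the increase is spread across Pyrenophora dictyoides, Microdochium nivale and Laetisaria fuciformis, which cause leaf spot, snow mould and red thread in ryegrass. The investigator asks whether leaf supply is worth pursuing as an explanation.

Such totals can deceive when one parasite of an overlooked plant, such as moss, supplies most of the difference. Here, several known ryegrass pathogens respond together, so the ordinary interpretation stands. Model the pathogen share against cutting frequency, using containers as replicates, and report the effect with its confidence interval. Leaf supply is then a reasonable hypothesis. Begin by relating the share to standing leaf mass and disease scores, and follow with an experiment that varies the available leaf material while holding cutting constant.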